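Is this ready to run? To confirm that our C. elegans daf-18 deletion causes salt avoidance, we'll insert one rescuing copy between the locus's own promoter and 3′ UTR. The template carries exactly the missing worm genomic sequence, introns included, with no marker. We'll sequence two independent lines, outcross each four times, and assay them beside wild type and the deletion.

Off-target edits are the usual worry, but independent, outcrossed lines cover that reasonably well. More interesting is your reliance on native flanks to drive an insert, since a new combination of coding and regulatory sequences can be transcribed and still fail. Human PTEN cDNA in that position acts like a null, possibly from too little protein, although it rescues with GFP::T2A, the unc-54 3′ UTR and a retained cassette.

That problem requires a gene that differs from the natural one. Your template puts back precisely what was removed, so the finished locus is wild-type daf-18 and will be expressed accordingly. Keep the native promoter and UTR, and run it as written.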